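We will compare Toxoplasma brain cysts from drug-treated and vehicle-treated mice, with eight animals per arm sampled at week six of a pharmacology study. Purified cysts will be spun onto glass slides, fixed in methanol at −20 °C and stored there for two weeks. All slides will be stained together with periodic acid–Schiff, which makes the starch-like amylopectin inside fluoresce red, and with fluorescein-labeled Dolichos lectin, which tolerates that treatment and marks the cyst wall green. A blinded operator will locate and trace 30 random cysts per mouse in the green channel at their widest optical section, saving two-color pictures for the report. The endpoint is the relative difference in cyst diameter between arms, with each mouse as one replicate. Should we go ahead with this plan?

Spinning cysts onto glass can flatten them, and methanol dehydrates them, so the diameters we trace will not be exactly those in living brain. Our endpoint is relative, though. If preparation multiplies diameter by a similar factor in both arms, that factor cancels in the ratio. The drug would have to change how cysts deform substantially for this to mislead us, and nothing here points that way. Two weeks in cold methanol is ordinary storage, and both arms receive it.

The staining deserves a thought because periodic acid–Schiff is chemically harsh and its red fluorescence is bright. If the drug depleted amylopectin and we found cysts by their red signal, we could overlook pale ones or draw their edges too far inward. Here we both locate and trace them by the green wall, using a lectin that tolerates the treatment, so selection and outline do not depend on starch content. Any red signal leaking into the green channel would come from inside the wall and should not move its outer boundary. Taking the widest section avoids undersizing from off-center cuts, while blinding and a single staining batch keep operator and batch effects from favoring either arm.

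Cyst sizes also vary widely within a brain, which raises the question of sampling. Averaging 30 reduces that contribution to the uncertainty in each mouse's mean to a little under a fifth of the cyst-to-cyst standard deviation. Treating the mouse as the replicate then correctly gives us eight observations per arm. That provides about 80 percent power for a difference of one and a half between-mouse standard deviations, so a subtle effect could be missed, but the comparison is valid and its confidence interval will show that limit.

Yes, we should go ahead as planned. I am reasonably sure that none of these risks would materially distort the relative difference in cyst diameter between the arms.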